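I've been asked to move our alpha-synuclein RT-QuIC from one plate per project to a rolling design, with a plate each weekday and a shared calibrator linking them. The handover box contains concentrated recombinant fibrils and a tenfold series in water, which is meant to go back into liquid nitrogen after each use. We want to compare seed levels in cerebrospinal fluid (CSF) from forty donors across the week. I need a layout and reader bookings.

My first concern is that the shared calibrator may change every day. Fibrils frozen in water can seed faster after one cycle and faster still after five, especially the dilute ones. Friday's donors could look lower than Monday's purely because the standards sped up. Seeds in CSF show no obvious change, but the evidence is narrow, so I'll check our preparation.

1. I'll store the concentrate in single-use aliquots, make any water standards fresh, and log freezing before and after dilution separately.
2. I'll calibrate donors against standards in seed-negative CSF. That fluid can accelerate or inhibit seeding, depending on the laboratory, so water can't stand in for it.
3. I'll spike one dose into several donors' negative CSF, with water alongside, to find the direction and spread. Equal doses can come up hours apart, so comparisons across donors will remain approximate.
4. I'll give complete series zero, one and five cycles in each diluent and run them together in replicate, in three independent experiments. Unseeded controls must stay flat.
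5. I'll score lags blind, as the final reading before fluorescence leaves baseline, and fit lag = a − b × log10(concentration) over the straight region.
6. I'll calculate apparent/true concentration = 10^(−Δt/b), where Δt is sample lag minus standard lag at the same dose. If standards gained two hours and b were two hours, samples would read tenfold low. I'll compare slopes too, because one offset can't repair a curve whose weak end has moved furthest.
7. I'll request red cell counts, since even invisible blood can add hours and lower an estimate.

For bookings, CSF plates get extra time. The old water series can serve for practice, using the full slot that fresh dilutions need until I've measured its shift. None of this tells me how patients' own seeds respond to freezing.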